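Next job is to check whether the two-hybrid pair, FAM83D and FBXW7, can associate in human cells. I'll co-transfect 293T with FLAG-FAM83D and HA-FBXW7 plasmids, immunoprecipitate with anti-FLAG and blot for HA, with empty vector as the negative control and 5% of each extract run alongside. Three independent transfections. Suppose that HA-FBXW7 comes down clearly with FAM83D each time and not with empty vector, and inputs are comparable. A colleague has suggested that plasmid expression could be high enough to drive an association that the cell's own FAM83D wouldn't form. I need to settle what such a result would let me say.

My first thought is whether anything besides FAM83D could bring HA-FBXW7 down. It could stick to the beads, antibody or tube, or precipitate during spins. But the empty-vector sample has comparable HA-FBXW7 and meets the same surfaces and buffers, so that would show there too. Antibody chains could give misleading bands, but they are also in the control, and full-length FBXW7 runs above the heavy chain. The short tags are unlikely to bind each other.

Next I consider the transfection. My colleague is right that high concentrations can favour a weak interaction, and 293T cells express plasmids strongly. That matters for a claim about native protein levels, but I am asking whether the pair can associate.

Detergent also removes compartment boundaries, so the proteins could meet after lysis. That is a normal limit of co-immunoprecipitation, and I have no particular reason to think it explains this result, especially with two-hybrid evidence from intact cells.

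I would therefore say that tagged FAM83D and FBXW7 associate when co-expressed in human 293T cells, as shown by reproducible co-immunoprecipitation, supporting the two-hybrid finding. I wouldn't claim direct binding or an endogenous complex. Those would need purified proteins or an endogenous pull-down, respectively, but my present question needs neither.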